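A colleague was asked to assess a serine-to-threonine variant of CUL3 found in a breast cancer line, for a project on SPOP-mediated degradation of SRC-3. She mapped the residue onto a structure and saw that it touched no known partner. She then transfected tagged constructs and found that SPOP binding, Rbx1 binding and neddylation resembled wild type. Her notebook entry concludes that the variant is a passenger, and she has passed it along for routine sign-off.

The blots support normal assembly, but the conclusion concerns SRC-3, which appears on none of them. A cullin can hold SPOP perfectly well while SPOP holds its substrate badly. Neither similar side chains nor distance from an interface excludes this. The possibility rests on narrow, qualitative evidence, but it would reverse her verdict, so I would request the following before signing.

She should first establish a nonsaturating dose at which wild-type CUL3 lowers SRC-3 relative to vector, and see whether equally expressed variant does so too.

The key missing pull-down uses SPOP as bait in those same three conditions. After a short proteasome block to level the inputs, she should divide the SRC-3 signal by the SPOP signal. A lower value with the variant than with wild type would indicate faulty recruitment.

Equally important, she should silence CUL3 and SPOP one at a time in the original line and several lines with normal CUL3. If hers alone fails to gain SRC-3 despite efficient silencing, its pathway is probably inactive. Half-life measurements and rescue with wild-type CUL3 would then test the cause.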